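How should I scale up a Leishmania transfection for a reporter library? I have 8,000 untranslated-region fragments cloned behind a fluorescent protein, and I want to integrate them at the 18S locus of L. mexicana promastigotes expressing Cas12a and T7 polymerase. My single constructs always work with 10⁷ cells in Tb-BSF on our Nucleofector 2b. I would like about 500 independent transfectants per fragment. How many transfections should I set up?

Most people would repeat their usual transfection and trust Cas12a, but yours should give only 5,000–7,000 transfectants per cuvette. Reaching four million would take 600–800 pulses.

Keep the cutting and switch to the Lonza Basic Parasite Nucleofector kit. Together they give about one transfectant per 70–100 cells, roughly 20 times the Tb-BSF rate on identical settings. Loading more cells adds another tenfold per cuvette.

Wash 10⁸ cells in Tb-BSF and resuspend them in 100 µL of kit reagent. Add 20 µL of heat-sterilized DNA containing 10 µg of linearized donor and 10 µg of validated 18S crRNA template. Pulse once with X-001 in the kit's cuvette. Recover in 20–50 mL, and select for the donor after six hours, keeping Cas12a selection on.

At 1% efficiency, you need 8,000 × 500 ÷ 10⁶ = four cuvettes, so order eight. The kit's advantage rests on one laboratory's work, so check a pilot cuvette by limiting dilution before the cells multiply. Efficiency is −ln(fraction of empty wells) divided by input cells per well.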